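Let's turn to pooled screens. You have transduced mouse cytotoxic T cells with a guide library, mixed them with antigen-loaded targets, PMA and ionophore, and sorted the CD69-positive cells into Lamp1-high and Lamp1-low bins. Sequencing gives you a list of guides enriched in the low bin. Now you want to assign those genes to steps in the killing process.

Would you label them all exocytosis genes? Think about where a talin guide would land. You have bypassed the TCR, so that cell makes CD69. It could even polarise its centrosome. But strong degranulation still takes an integrin grip on the target, so it drops into your low bin.

So you add a drugs-only arm, and you retest hits individually with nothing, drugs, targets, and both. At 90 minutes, subtract the drugs-only Lamp1 from the value with both. A hit that erases only this remainder goes in your contact pile. One that weakens release without targets goes in your secretion pile, as long as controls respond measurably.

Those piles are provisional. Count what fraction of all T cells form conjugates. Ask whether putting ICAM-1 on a peptide-MHC bead still helps. Where it doesn't, measure adhesion and use DNA tension probes to look for pulling. Only with contact intact should you chase granules.

Not every lab sees this dependence, so try LFA-1 blockade on your own control cells before committing another library.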